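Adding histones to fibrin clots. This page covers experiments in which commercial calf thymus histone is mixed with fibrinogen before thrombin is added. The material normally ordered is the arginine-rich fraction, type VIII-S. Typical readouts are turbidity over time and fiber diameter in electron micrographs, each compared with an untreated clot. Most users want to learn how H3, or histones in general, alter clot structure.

1. Choose recombinant or individually purified H3 for questions about H3. Despite its traditional description, type VIII-S is probably mostly H4 and H2 variants.
2. Dose the fraction in mg/L and report "mixed core histones" with the lot number, because calling it H3 overstates the dose and misassigns the effect.
3. Check every lot by LC-MS/MS, since evidence on composition is thin. Add a gel or immunoblot with purified standards, because digestion can undercount H3.
4. Never identify a fraction from turbidity or fiber thickness, as both responses vary too much.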